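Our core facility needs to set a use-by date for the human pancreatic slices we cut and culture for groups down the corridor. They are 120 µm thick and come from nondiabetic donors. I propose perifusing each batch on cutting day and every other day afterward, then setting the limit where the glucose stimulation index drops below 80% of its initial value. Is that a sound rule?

That rule risks giving you too long a shelf life. The index is lower on cutting day than after a 24-hour rest, so slices could lose considerable responsiveness and still clear your threshold. Whether temporary stress or leaked insulin explains the low start is an open question, but the remedy is the same. Culture each batch for 24 hours before its reference perifusion, and list absolute basal and stimulated insulin with each index. Then set the use-by date from when slices fall below 80% of their own donor's rested value.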